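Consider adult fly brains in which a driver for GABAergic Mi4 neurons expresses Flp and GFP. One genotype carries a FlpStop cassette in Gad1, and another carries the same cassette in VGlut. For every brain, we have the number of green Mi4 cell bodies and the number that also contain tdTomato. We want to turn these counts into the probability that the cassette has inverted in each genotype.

Start with what must happen for a green cell to become red. Its cassette must invert, with probability p. The inverted reporter must then produce detectable protein, with conditional probability q. With G green cells and D double-positive cells, the labelled fraction f = D/G therefore estimates p × q.

Since q cannot exceed one, f is a lower bound on p, apart from counting error. Equating f with p assumes that q is one because GAL4 is present. But the reporter lies within an endogenous gene, and a cell that silences that gene may silence the reporter too. If q is near zero, f is near zero however large p is. Both terms must therefore be considered separately for every locus in every cell type.

The procedure follows from this.

1. Establish host-gene expression from transmitter identity, transcripts or staining. Mi4 uses GABA, so predict that Gad1 labels most cells and VGlut labels few or none.
2. Calculate D/G for each brain, keeping the alleles separate.
3. Recognise that a broken allele would also give zero. To exclude this, cross the VGlut allele to nSyb-GAL4 with UAS-Flp. A reproducible pattern in some neurons shows that it can both invert and shine. Darkness here points to the stock or cross.
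4. Exclude a faulty driver, Flp or stain by testing them in parallel with an allele known to label Mi4. Gad1 serves once it is seen to label.
5. If both controls work and VGlut remains dark in Mi4, record f = 0 as a valid result for that pairing.
6. A zero product does not reveal which factor vanished. To detect inversion independently of q, sort the green cells and use orientation-specific PCR.

Silencing remains a hypothesis based on few cases, so the Mi4 prediction needs these checks. Nor does the argument run backwards: some unexpressed genes may permit labelling, so red signal does not prove host-gene expression.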